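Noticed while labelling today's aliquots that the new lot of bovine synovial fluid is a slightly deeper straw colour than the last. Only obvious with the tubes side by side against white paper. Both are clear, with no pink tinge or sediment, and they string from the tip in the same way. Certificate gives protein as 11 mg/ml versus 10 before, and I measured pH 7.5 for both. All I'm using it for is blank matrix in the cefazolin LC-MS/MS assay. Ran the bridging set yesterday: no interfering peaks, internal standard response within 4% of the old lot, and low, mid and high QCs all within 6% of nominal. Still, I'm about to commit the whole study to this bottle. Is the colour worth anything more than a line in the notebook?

No, a line in the notebook is enough. Straw colour varies between lots with the animals' diet and natural pigments such as carotenoids and bilirubin. Your bridging set tested what matters for this assay, and interference, internal standard response and QC accuracy are all comfortably acceptable.

Record both lot numbers and the colour alongside the bridging results, and go ahead. Freeze enough single-use aliquots to cover the study, including repeat runs, so you won't need to bridge another lot midway.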